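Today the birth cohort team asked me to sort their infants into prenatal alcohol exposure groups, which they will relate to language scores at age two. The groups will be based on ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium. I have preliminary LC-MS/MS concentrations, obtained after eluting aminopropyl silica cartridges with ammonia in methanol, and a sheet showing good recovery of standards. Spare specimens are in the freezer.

I can't assign groups yet. That eluent also releases meconium interferences, which clean standards cannot reveal. Distorted peaks could misclassify infants near the cutoff and blur any association with language.

I'll re-extract 200 mg portions with deuterated standards, using 0.5 mL methanol followed by 1 mL acetonitrile, then centrifuge. The supernatants go onto 100 mg cartridges conditioned with methanol and 1% aqueous formic acid. All cartridge solutions are fresh 1 mL portions.

Following a methanol rinse and three minutes of vacuum, the decisive change is 5:95 ammonium hydroxide (25%)/acetonitrile. It delivers EtS while EtG and the interferences stay put. Only then do I wash the interferences away with 1% methanolic formic acid, rinse with methanol, dry again and recover EtG with 3% methanolic formic acid.

I'll dry the eluates apart, since wet mixing creates suppressing ammonium formate, and reconstitute in 100 µL of 0.1% aqueous formic acid.

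Support for this cleanup is limited, so I'll check each fraction using spiked blank meconium. Then I'll quantify against matrix-matched calibrators and assign the groups.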